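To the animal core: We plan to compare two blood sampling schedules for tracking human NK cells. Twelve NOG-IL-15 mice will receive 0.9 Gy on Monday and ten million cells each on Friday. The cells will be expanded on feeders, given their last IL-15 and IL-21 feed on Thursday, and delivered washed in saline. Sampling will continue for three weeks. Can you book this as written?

Please change one thing first. Your cells leave a strong stimulus just before use, and ending an exposure doesn't necessarily end its effects. Retinal physiologists meet this when they switch off a background light: certain cells can then respond more strongly to dim flashes than they originally did in darkness, probably because the light has left a suppressive circuit weakened.

Thursday's feed is your background light, and Friday's wash merely switches it off. The cells stay activated, which is probably why they can cause weight loss in irradiated mice within 24–48 hours. It usually passes, but some donors' cells make it severe. You could lose animals over the weekend, or blame their condition on the bleeding.

Drop Thursday's cytokines. On Wednesday, or as early as Monday, wash the cells and reseed at about one million per mL in RPMI with 10% serum alone, allowing spare cells for losses. The evidence is limited, but this 2–4 day rest can prevent weight loss and IFN-γ release without apparently harming engraftment, since the host's IL-15 sustains the cells. Send us CD69 and viability readings from before and after, and we will book a small pilot of your donor with daily weights.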